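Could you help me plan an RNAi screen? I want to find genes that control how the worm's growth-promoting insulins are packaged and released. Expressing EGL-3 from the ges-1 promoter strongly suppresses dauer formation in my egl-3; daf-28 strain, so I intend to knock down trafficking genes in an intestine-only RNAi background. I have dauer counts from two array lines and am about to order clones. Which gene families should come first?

Settle the tissue before ordering. Gut-made EGL-3 can suppress dauer even when the relevant insulins are detectable only in neurons, possibly because the enzyme is secreted. Your screen could therefore miss the cells that package them. Evidence for this is narrow, and other labs find strictly neuronal rescue for other traits, so check it as follows.

1. Locate your candidate insulins with reporters at their own loci. Delete those insulins in the ges-1 lines to see which ones the rescue needs.

2. Add neuronal and muscle EGL-3 lines, each scored against array-negative siblings. Muscle normally lacks the enzyme, so rescue there suggests long-range action, provided the promoter is specific.

3. Divide each line's drop in dauer frequency by the gap between the double mutant and daf-28 alone. Compare tissues only at similar expression levels.

4. Remove native egl-3 separately from gut and neurons in daf-28 animals, and retest rescue with single copies. This tells you which source normally matters.

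Then screen the cells that make the required insulins. If they are neurons, use a strain sensitized for neuronal RNAi and start with dense-core vesicle genes.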